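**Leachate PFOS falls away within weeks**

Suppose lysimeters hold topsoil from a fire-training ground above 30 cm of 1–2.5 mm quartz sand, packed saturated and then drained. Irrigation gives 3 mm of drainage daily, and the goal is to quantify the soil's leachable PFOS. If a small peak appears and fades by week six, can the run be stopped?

Keep running, and plan to extract the sand. A drained bed of this depth retains PFOS. After saturated packing and abrupt draining, a small pulse comes first, while the main breakthrough starts months into the run and builds for more than a year. Stopping at week six, after only about 125 mm, could seriously understate release.

**For the current units:** Represent the bed's retention explicitly in your model and sample long enough to capture the main rise. At dismantling, measure PFOS separately in soil and sand. Add the sand's mass of PFOS to the cumulative leachate mass to obtain what left the soil.

**Before building more:** Supply two small outlets, one with the bed and one without, with the same leachate-level PFOS solution at 3 mm daily, keeping the flow unsaturated. Weigh the added lag, in millimetres drained, against your planned total. Where it is sizeable, first test a thinner or absent bed under a little of your soil. This is an unproven remedy, so check for PFOS-bearing fines and altered wetness.

Leave the present irrigation on and extend the sampling schedule.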